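Faint staining in a knockout is easily dismissed as background. Yet when human cells lose COSMC, the chaperone for an enzyme that builds the Core 1 sugar structure, the remaining stain is probably real product, made with inefficient help from a second chaperone.

A stubborn band invites a related error. Endothelial annexin A2 is still clipped when plasmin is inhibited, which seems to acquit plasmin. In fact, another protease yields an almost identical fragment. In both cases, output that survives a block is misread because its other source is overlooked.

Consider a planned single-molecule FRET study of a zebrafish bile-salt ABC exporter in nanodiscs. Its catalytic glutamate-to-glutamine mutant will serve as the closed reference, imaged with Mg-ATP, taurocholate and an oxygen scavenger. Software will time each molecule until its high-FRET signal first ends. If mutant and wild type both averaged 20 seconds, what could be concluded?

The measurement records an ending without its cause, so blocking one cause may leave it unchanged. Hydrolysis stands where COSMC and plasmin stood, and the other source of openings is closure running backwards. Dismissing the mutant's events as bleaching could understate dye survival, just as dismissing the stain discards real signal. Declaring hydrolysis irrelevant would repeat the acquittal of plasmin. Neither conclusion follows.

A catalytic mutant is not necessarily a longer-lived closed state, even when its structure is closed. It is in TmrAB, with a half-life near 24 minutes, but bovine MRP1 reopens in about 30 seconds either way. To place this exporter, lower the laser power and keep recording beyond the first drop, since recovery distinguishes opening from bleaching. Include wild type with and without 1 mM orthovanadate, which may itself leave most molecules open. Determine closed occupancy and bleaching-corrected dwell time for all three samples, and call a reference trapped only when its closures last clearly longer than those of untreated wild type.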